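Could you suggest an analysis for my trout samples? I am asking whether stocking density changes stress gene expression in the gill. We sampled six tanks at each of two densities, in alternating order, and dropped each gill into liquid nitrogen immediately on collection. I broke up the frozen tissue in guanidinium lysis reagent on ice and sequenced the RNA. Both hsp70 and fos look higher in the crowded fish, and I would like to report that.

Blaming the ice step would wrongly discard a plausible biological difference. Preparation induces stress genes when cells remain alive during digestion, even in the cold, and that calls for 4-thiouridine labeling with an intact control. Your gills went frozen into denaturing reagent, leaving no opportunity for transcription.

Proceed with standard differential expression. Check RNA quality, sum counts by tank, normalize, and test density with tanks as replicates, controlling the false discovery rate. If the differences hold, report them as present in the gills at collection.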